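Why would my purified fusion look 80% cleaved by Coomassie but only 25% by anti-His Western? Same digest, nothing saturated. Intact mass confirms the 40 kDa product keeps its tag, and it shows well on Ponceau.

Most likely the antibody detects the tag less efficiently on the product than on the intact fusion. Anti-His binding depends strongly on the tag's surroundings and how the protein sits on the membrane, so equal amounts of tag need not give equal signal. With tag loss, saturation and poor transfer largely excluded, I'd trust the Coomassie figure, provided the 40 kDa band is all product.

These are the possibilities, likeliest first:

- The two forms give different signals per molecule. Blot equal molar amounts of uncut and fully digested fusion side by side, in twofold dilutions from about 2 pmol. A consistently weaker product confirms it, and the ratio of slopes gives you a correction factor. A different anti-His clone or an antibody against the protein may respond more evenly.

- Something else is adding to the stained 40 kDa band. An untagged partner of similar size, such as MBP, would strengthen both Coomassie and Ponceau without adding His signal. Check the predicted sizes of the other fragment and the protease, and run a protease-only lane. If anything overlaps, measure loss of the fusion band instead.

- The blot is nonlinear even though the image is unsaturated. At Coomassie-sized loads, crowding on the membrane can limit antibody binding to the most abundant band. If apparent cleavage rises as you dilute the digest, use lower loads, typically 10 to 100 ng.

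The quickest check is a Coomassie gel with the digest beside 100%, 50%, 20% and 10% of the equivalent undigested input. If the remaining fusion matches the 20% lane, cleavage really is 80%, however the products stain. At 25% cleavage, it would fall between the 100% and 50% lanes.

For routine estimates, divide each Coomassie intensity by that band's molecular weight, since staining roughly follows mass, then calculate product / (product + uncut) using just one product. If you need independent confirmation, reverse-phase HPLC with UV detection can measure the remaining fusion without any stain or antibody.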